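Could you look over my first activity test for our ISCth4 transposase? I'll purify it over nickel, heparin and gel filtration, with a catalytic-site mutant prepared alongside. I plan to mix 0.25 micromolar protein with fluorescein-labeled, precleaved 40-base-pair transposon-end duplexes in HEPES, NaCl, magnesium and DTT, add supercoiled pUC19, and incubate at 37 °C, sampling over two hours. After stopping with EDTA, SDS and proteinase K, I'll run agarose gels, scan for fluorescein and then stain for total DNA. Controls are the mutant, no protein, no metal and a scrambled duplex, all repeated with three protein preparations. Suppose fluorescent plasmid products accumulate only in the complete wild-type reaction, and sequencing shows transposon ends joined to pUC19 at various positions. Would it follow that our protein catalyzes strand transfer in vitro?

My first thought is whether an assay built around precleaved ends suits this enzyme. ISCth4 belongs to the IS256 family, which is thought to move by copying out a circular intermediate and then inserting it. Precleaved duplexes bypass those early steps and the opening of the circle junction. However, the final chemistry is still attack by a transposon 3′ hydroxyl on target DNA, and the duplexes supply that group. The mismatch would matter for a claim about complete transposition, but you are asking only about strand transfer.

The protein also comes from a thermophile, so 37 °C may be below its optimum, and short ends may assemble less efficiently than the natural substrate. Either could explain a weak or negative result. Neither would manufacture the positive result you describe.

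Could the plasmid become fluorescent without covalent joining? A transposase can hold two DNAs together, but EDTA, SDS and proteinase K should dismantle that complex, and the catalytic mutant provides a comparison for binding alone. Scanning before staining keeps the total DNA dye out of the fluorescein signal. A contaminating nuclease might relax or linearize pUC19, but would not attach labeled ends to it. A contaminating joining activity should also appear with the mutant and would have little reason to reject the scrambled duplex.

I also wonder whether sequencing could create false junctions through ligation or template switching. It can, but that would not explain fluorescent plasmid products seen beforehand, dependent on metal, end sequence and an intact active site. The two readouts support each other. They may not distinguish single-end from concerted insertion, but both are strand transfer.

I would go ahead as planned. Given those results across three preparations, I would be very confident that your protein catalyzes strand transfer of precleaved transposon ends in vitro. The risk of an artifact satisfying all those controls and also giving the expected junctions looks small, and the conclusion as you have worded it stays within the evidence.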